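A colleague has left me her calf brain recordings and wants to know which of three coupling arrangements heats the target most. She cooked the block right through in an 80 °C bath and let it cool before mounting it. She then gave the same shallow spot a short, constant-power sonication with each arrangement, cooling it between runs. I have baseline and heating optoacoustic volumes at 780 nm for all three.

The natural first move is to rank the runs by focal gain, and I think that is right. I would distrust it in fresh brain, where coagulation during exposure can raise scattering and pull the core's signal down. Her block was fully coagulated beforehand, so that change is already in the baseline. I will compute (signal − baseline)/baseline at the end of heating and pick the largest. Since reports from different labs disagree about such signals, I will also check that each trace rises smoothly and settles back after cooling.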